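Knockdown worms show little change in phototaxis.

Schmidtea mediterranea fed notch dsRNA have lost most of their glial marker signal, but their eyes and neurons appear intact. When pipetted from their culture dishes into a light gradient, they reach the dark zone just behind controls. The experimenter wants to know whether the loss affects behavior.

Rested worms can conceal a defect that emerges after prolonged stimulation. Record a five-minute baseline, then shake both groups at 50 to 100 rpm for 20 minutes under an LED lamp 25 to 30 centimeters away, without warming them. Brief vibration may not suffice. Reassay immediately, keeping worms that never arrive in the analysis. Scoring darker positions higher, subtract the controls' change from the knockdowns' change. A negative result indicates an exposed deficit. Evidence for these settings is limited, so confirm that spare controls still navigate normally afterward.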